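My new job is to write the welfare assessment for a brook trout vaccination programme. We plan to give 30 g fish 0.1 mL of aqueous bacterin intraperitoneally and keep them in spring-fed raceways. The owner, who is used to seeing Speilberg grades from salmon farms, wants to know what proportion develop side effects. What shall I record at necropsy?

A proportion depends on what a fish must show to be counted. If it needs both the condition and some further response by its body, the count will fall short wherever the two come apart. Plant virologists meet this when small RNA sequencing looks negative in a pool of mostly infected plants, possibly because the host defence that produces those RNAs is weak.

Were I to count by Speilberg grade, the further response would be adhesions. I could tell the owner that hardly any fish react when many do. That scale ignores pigment below grade 5, and in rainbow trout plain bacterin causes pigment with no adhesions. I can only suspect the same of brook trout, so the design must test it.

I'll examine vaccinated, buffer-injected and uninjected fish at about three and ten weeks. Pigment and adhesions each get a 0–3 column. Neither captures fluid or fibrin, so I'll also note distension and free fluid, and have injection sites and organs stained with martius scarlet blue, however healthy they look. I'll report affected/examined for each finding beside the controls, and tabulate it against Speilberg grade to see what that grade would have missed.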